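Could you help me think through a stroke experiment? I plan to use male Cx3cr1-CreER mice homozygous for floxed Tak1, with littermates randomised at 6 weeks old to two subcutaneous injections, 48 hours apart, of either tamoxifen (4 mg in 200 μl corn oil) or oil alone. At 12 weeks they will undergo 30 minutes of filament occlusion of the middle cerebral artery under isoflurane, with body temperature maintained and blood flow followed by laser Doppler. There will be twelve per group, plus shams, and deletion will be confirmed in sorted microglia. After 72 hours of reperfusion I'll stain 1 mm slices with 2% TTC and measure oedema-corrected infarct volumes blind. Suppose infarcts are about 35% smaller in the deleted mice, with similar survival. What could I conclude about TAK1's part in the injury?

Let's draw the timeline first, because our groups differ in tamoxifen exposure as well as TAK1. Tamoxifen acts on oestrogen receptors and can protect ischaemic brain, so could it produce the smaller infarcts itself? We would need either active drug at surgery or a lasting change worth a third of the infarct. But we have waited almost six weeks, and even allowing for slow release from oil, tamoxifen and its metabolites should be largely gone within roughly two to three. A lasting hormonal effect is possible, but is unlikely to give that much protection. Tamoxifen-treated mice lacking the floxed alleles would test this formally.

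Next, we ask which cells still lack TAK1. Circulating monocytes can recombine too, but over those weeks they are replaced from essentially unrecombined marrow. Microglia persist, as do many perivascular and meningeal macrophages, so we cannot separate those resident populations. Both groups carry the same CreER allele, so any loss of Cx3cr1 dosage is matched.

With deletion confirmed, comparable Doppler traces and similar survival, we can reasonably conclude that TAK1 in long-lived CX3CR1-expressing cells, most probably microglia, worsens acute injury after transient ischaemia. Removing it beforehand reduces infarct volume by about 35% at 72 hours in young male mice. We would need further experiments to identify the downstream mechanism, show lasting functional benefit, or claim that inhibiting TAK1 after a stroke helps.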